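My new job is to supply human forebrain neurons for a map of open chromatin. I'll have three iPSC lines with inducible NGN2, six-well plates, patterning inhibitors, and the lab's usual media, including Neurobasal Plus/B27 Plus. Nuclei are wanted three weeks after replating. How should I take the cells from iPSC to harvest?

There is a handover in this job, when cells only just told to become neurons go into a new medium. Being committed to a cell type doesn't mean being committed to a region, and any signal present can still settle that second question.

Plus would be the convenient choice, but given at replating it drives NGN2 neurons posterior, with HOXA1 up and TBR1 down, even after forebrain patterning. Its retinoids may be responsible. I would risk mapping another region's regulatory elements and labelling them forebrain.

So I'll pattern first, for six days, with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, then wash and give 2 µg/mL doxycycline for two days. I'll replate in standard Neurobasal with vitamin A-free B27 and withhold Plus until seven days later. At two weeks, I'll check spare wells for FOXG1, TBR1 and low HOXA1.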